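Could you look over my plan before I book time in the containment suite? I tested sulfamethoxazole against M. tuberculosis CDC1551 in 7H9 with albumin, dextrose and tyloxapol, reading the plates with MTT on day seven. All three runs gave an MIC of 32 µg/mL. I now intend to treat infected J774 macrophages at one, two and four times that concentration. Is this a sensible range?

Remeasure first, because that range may be far too high. CDC1551 has a defective MetH methionine synthase, and vitamin B12 represses its backup, MetE, apparently trapping folate and sharply increasing sulfonamide susceptibility. Your broth lacks B12, whereas macrophages seem to supply it.

Test CDC1551 beside MetH-intact H37Rv without B12, with 1 µM B12, and with B12 plus 1 mM methionine. Increase B12 until the MIC stabilizes, accepting only conditions whose drug-free wells grow. A drop that survives methionine argues against simple starvation. Then extend your macrophage doses down to cover the supplemented MIC.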